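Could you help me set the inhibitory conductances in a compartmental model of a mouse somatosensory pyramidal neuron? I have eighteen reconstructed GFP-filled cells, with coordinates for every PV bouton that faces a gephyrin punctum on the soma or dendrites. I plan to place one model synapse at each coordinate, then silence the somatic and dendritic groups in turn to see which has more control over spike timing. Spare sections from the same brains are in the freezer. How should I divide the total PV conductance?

Revisit the counts first, because your map probably gives the soma too small a share. Expect gephyrin staining to overlook between one in five and one in three PV synapses there, against about one in ten on dendrites. Your soma/dendrite ratio is multiplied by (1 − s)/(1 − d), where s and d are those two losses. The model would inherit a ratio around 10–25% too low.

1. Stain the spare sections for PV, VGAT and GABA-A receptor α1, keeping GFP as the fill. You need these markers because some boutons touch a cell without synapsing on it.

2. Map VGAT-containing PV boutons that touch the neuron and face an α1 punctum on its surface. Begin with a maximum 3D edge gap of 0.15 µm. Keep qualifying sites whether or not they have gephyrin.

3. Choose size and intensity cutoffs from background, and repeat with looser and stricter values. Tabulate all contacts and confirmed contacts by cell and compartment.

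4. Shift the α1 channel and rescore to estimate accidental matches.

5. Identify a subset of synapses without using α1, preferably by correlative electron microscopy. Find the fraction your rule recovers on somata and, separately, on dendrites. This step matters because α1 has not been shown to label every synapse. Consider γ2 if subunit composition varies.

6. For each compartment, calculate N = (confirmed count − false positives)/detection rate.

7. Assign the soma the fraction N_soma/(N_soma + N_dendrite) of the conductance, after scaling sampled counts to whole compartments. Run your silencing simulations across the uncertainty in that fraction.

Do not simply rescale your old map with my rough figures, since they rest on few animals and gephyrin coverage varies between cells. Step 7 also assumes equal strength per synapse. Boutons without detectable gephyrin tend to be smaller and their function is untested, so vary their weight too.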